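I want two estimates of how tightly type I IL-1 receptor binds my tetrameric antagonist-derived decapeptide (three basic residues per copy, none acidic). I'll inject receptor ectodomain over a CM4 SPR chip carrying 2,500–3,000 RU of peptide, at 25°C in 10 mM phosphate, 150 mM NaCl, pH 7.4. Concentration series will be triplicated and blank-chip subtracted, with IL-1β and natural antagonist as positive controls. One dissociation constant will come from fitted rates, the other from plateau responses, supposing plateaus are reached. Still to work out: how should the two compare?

SPR responds to mass near the surface, whatever holds it there. A tetramer with up to twelve basic residues could attract protein electrostatically, and a blank chip would not reproduce that attraction. If there were no specific site, the likely picture would be weak binding that rises without clear saturation, falls sharply with added salt and also appears with unrelated proteins. To distort the constants, such binding would have to contribute a substantial share of the response. Here, 150 mM NaCl screens the charges, residual dextran carboxylates offset them, and amine coupling, if used, consumes some. Some background is plausible, but charge alone gives little reason to expect it to dominate. It would also enter both estimates, so their agreement would not prove specificity. An unrelated protein of similar charge or a scrambled-peptide surface would test that.

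The dense coating could also make receptor delivery rate-limiting and encourage rebinding. Roughly 3,000 RU of a 5 kDa peptide provides far more capacity than kinetic work needs, so the individual rates may be underestimated. However, transport limitation slows apparent association and dissociation by approximately the same factor, largely preserving their ratio, and it does not alter true plateaus. The four peptide copies should not produce conventional avidity either, provided that the injected ectodomain is monomeric. An Fc dimer would make both estimates appear tighter.

The two dissociation constants should therefore agree approximately, plausibly within two- to threefold, because the off-rate divided by the on-rate and the half-saturating concentration describe the same equilibrium. This requires concentrations that span the constant and produce clear curvature in the plateau plot. Both should be reported as apparent affinities for immobilised peptide, with more caution attached to the individual rates than to their ratio.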